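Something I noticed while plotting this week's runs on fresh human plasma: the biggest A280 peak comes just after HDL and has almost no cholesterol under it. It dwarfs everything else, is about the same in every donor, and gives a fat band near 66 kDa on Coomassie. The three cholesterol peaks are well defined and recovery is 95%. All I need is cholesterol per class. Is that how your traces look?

Yes, that is how a normal plasma trace looks. The big peak is albumin, which is about 66 kDa and elutes just after HDL on size exclusion. At roughly 35 to 50 mg/mL it makes up over half of plasma protein, so it dominates A280 and varies little between donors, while carrying almost no cholesterol.

With three well-defined cholesterol peaks and 95% recovery, there is nothing to fix. Set your VLDL, LDL and HDL boundaries at the valleys of the cholesterol trace, keeping the whole HDL tail even where it runs under albumin. For each class, add up concentration times fraction volume, then divide by the volume of plasma injected to get its plasma concentration. Use the same boundary rule for every donor.

The albumin peak also makes a handy check on each run. A shift in its position suggests a column or flow problem, and a sudden drop in area suggests a short injection.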